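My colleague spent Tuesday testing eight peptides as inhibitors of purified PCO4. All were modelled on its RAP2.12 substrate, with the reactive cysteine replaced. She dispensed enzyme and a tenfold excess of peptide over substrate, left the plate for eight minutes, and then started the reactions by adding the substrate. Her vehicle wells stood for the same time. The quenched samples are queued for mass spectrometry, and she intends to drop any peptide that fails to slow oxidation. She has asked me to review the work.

She should not drop anything on the strength of this plate. When PCO4 waits with a mimic it cannot turn over, its subsequent rate can be several times the control rate, even if that mimic is an inhibitor. Binding may leave the enzyme in a more active shape that outlasts the mimic's departure, although this is unproven. Matching the waiting time does not help, because the vehicle wells contain nothing to cause that change.

I recommend a new plate with each candidate in the substrate solution, so that both reach the enzyme at once. She should repeat her original arrangement alongside it, giving each arrangement vehicle and unrelated-peptide wells. Several samples within the first two minutes will help her find the linear range even in fast wells.

She should then divide each slope by its own vehicle slope. A hit is a peptide whose ratio on simultaneous addition lies below one beyond control scatter, confirmed by titration in that order. A higher ratio after preincubation points to priming, while a lower one points to slow inhibition.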